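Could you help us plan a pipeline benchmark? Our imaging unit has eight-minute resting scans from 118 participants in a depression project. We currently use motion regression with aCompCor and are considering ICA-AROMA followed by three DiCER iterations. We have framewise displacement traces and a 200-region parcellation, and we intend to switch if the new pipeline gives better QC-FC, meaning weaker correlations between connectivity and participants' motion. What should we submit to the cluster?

The standard submission is one job per pipeline, but that could make you switch on a lucky draw. ICA initializes randomly, a cohort does not wash this out, and DiCER increases the variation. Reruns can differ by around a tenth in signed mean QC-FC.

Submit one aCompCor job and about ten full AROMA jobs on identical inputs and settings. Record distinct seeds and confirm that the decompositions differ. Each job must independently redo tissue regression, DiCER, filtering, connectivity and QC-FC.

Report the across-job mean and range for both signed mean and median absolute QC-FC. With K jobs and standard deviation s, extend the batch until s/√K is small against the pipeline difference. Should aCompCor sit inside the range, conclude that the better choice varies by run. Bootstrap participants, paired across pipelines, for the run-averaged difference.

Check distance dependence and preserved signal in every job, explore one to five DiCER iterations, and repeat your depression analyses across jobs. Evidence on the spread is sparse, so base the decision on your own.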